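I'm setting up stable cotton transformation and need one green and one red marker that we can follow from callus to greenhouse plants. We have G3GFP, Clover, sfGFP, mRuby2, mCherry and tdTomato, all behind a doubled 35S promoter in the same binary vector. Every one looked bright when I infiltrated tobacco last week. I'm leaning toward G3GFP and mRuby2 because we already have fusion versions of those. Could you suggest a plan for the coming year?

I would change both choices. Tobacco shows that your constructs work, but even cotton callus can overstate later brightness. G3GFP starts strong and becomes pale in somatic embryos, while sfGFP and Clover stay bright. Expect mRuby2 to be weak in callus and barely visible in embryos.

1. Make sfGFP or Clover your green marker. Choose tdTomato for red screening, as it is the strongest of your reds and tints tissue pink in ordinary light. It is twice the usual size, so the dimmer but stable mCherry may suit fusions better.

2. If you still want another variant, take it through regeneration beside a proven protein of the same color. Keep the backbone and promoter identical, raise several independent lines of each, and include empty-vector material.

3. Give most of your effort to the comparison after differentiation. Image callus, stage-matched embryos at about four months, and regenerated organs, with one set of settings per color. At each stage calculate (candidate − background)/(reference − background), using matching empty-vector tissue as background. If this ratio falls across lines, suspect the variant. If both proteins fade, look into the promoter or tissue. Doubled 35S can give strong signal in somatic embryos, so do not explain away dim ones by its low activity in early zygotic embryos.

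4. Before labeling anything untransformed or silenced, run PCR and a western blot. Older Clover leaves can look fainter than young ones while holding more protein, possibly because of chlorophyll. Score young leaves or rely on red there.

5. Grow the next generation and check that fluorescence is inherited together with the transgene.

The reason for the fading is unknown. These rankings are qualitative, come from a single cultivar and may include insertion effects, so let your own embryo images decide the final choice.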